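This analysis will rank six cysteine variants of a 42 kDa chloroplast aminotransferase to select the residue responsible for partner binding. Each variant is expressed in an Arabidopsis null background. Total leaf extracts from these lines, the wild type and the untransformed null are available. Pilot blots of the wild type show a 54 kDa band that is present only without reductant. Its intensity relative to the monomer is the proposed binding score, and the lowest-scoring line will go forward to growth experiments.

Before scoring any variant, we will blot the untransformed null without reductant and align the signal with a total protein stain. The Rubisco large subunit runs near 54 kDa and can attract more nonspecific signal when unreduced, so clean reduced lanes cannot validate the score. If the band persists in the null, we will abandon the score, which could merely rank lines by Rubisco relative to transgene expression. Evidence for this effect is sparse, and real complexes can comigrate, so ranking will proceed if the band proves to require the aminotransferase.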